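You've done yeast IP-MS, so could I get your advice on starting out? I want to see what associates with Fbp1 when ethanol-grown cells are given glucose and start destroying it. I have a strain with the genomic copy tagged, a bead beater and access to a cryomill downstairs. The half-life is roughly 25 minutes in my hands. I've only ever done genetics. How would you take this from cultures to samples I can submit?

I haven't done bench work myself, but I'd use your existing strain and harvest early, while most Fbp1 remains. Your tag must be C-terminal, because recognition needs the N-terminal proline.

Grow one litre per sample in ethanol to OD600 1. Collect before and 15 minutes after adding 2% glucose, in triplicate, with untagged controls. Filter quickly, freeze in liquid nitrogen and cryomill, which avoids heating.

Thaw into 50 mM HEPES pH 7.5, 150 mM NaCl and 0.2% NP-40 with protease and phosphatase inhibitors. Clarify, bind to beads for an hour at 4 °C, then wash three times with detergent and three without.

Blot a pilot for bait recovery, then submit frozen beads for digestion, following your facility's buffer requirements.

Stall degradation only in additional samples. Deleting UBC8 blocks Fbp1 ubiquitination while leaving the GID ligase available to bind. For proteasome-stage partners, use MG-132 in pdr5Δ instead. Proteasome inhibition can weaken some interactions even as bait recovery improves. That may not apply to Fbp1, but check without inhibitor before ruling out a partner.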